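Something physically enclosed can withstand conditions that wreck its surroundings. Today's reading offers the exon junction complex, a group of proteins that clamps around spliced RNA. The detergent Empigen strips away looser partners, so one expects an indirectly bound subunit to lose the RNA too. But the clamp stays shut, and that subunit still pulls RNA down.

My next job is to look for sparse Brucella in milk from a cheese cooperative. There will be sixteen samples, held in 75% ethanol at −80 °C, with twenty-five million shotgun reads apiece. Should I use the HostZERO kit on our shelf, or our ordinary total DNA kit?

HostZERO opens host cells and digests exposed DNA, so I am tempted to distrust it after ethanol. But ethanol could be my Empigen, with the bacterial envelope as the clamp and the genome as the retained RNA. Choosing total DNA would typically spend over 95% of my reads on cow, and could hide the target.

The clamp's resistance is understood, whereas tolerance of ethanol is unexplained and known only for one species with this kit, so I need a pilot. Still, depletion can detect about 20–30 Brucella cells/mL after such storage, and I'll begin with it.

I'll pellet 4 mL, remove the supernatant, resuspend in 200 µL of PBS and deplete before milling. Kit blanks will tell me whether extra Pseudomonadaceae could come from reagents. I'll commit if milk spiked before preservation gives clearly more target reads per million than its undepleted half and unspiked milk.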